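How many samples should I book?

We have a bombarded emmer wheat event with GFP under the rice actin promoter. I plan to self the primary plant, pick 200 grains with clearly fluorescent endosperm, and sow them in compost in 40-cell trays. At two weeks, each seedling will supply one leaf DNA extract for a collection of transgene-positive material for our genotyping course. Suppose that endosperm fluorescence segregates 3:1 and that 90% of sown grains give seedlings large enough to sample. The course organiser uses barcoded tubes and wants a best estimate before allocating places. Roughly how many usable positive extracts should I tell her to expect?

The step that deserves a look is that you select on endosperm but extract from a leaf, which comes from the embryo. These arise from separate fertilisations, so a glowing grain could in principle contain a negative plant. However, the two sperm cells in a pollen grain are genetically identical, and the egg and polar nuclei descend from one megaspore. Both tissues therefore inherit the transgene together. Fertilisation by sperm from different pollen grains can break that link, but should be too rare in selfed wheat to affect a booking.

The strongest case for misleading fluorescence is the mother plant. The actin promoter is broadly active, so maternal tissue around a negative grain might glow. That would tend to light up grains regardless of their genotype, though, whereas your endosperm signal segregates 3:1, as expected for one expressing locus inherited by the offspring. Emmer's tetraploidy does not disturb this, because its chromosomes pair and segregate as in a diploid.

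Bombardment can give chimeric plants, rearranged copies and silencing. Chimerism would alter the proportion of fluorescent grains without changing what a selected grain carries. Silencing in the leaf would leave the DNA available for genotyping, and extra silent copies would not turn a positive into a negative. Physical loss of the insert from many embryos would be exceptional, and nothing you describe suggests it.

Your selection has thus already removed the negative quarter, and both hemizygous and homozygous seedlings count as positive. The remaining loss is the 10% that do not reach sampling size, giving 200 × 0.9, with a sampling standard deviation of about four. Young wheat leaves normally extract very reliably.

Tell her to expect about 180 usable positive extracts, and book on that figure. Given your 90% establishment rate, I am confident in the estimate, with the actual number likely to fall between 170 and 190.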